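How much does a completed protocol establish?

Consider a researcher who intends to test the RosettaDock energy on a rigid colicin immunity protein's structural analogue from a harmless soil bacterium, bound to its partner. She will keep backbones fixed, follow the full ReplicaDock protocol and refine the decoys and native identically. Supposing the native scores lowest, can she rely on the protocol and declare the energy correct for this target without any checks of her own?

She cannot, although she has chosen the right search. Random-start docking can leave deeper false funnels almost unsampled, and ReplicaDock often uncovers them. Yet it too sometimes misses basins, and the comparison still favours a native that never had to be found.

Her own output provides the essential check. Of the four trajectories, two cap the contact reward at −10 Rosetta units and two do not. She should compare the members of each pair and ask whether they populate the same regions. A well-populated region seen in only one member shows that sampling has not settled. She should also confirm that the native stays lowest when built from unbound monomers and refined 1,000 times like the decoys. For another source of competitors, she can cheaply generate 54,000 ZDOCK poses and refine the top 36,000 identically, though agreement would not prove that nothing deeper exists.

If a clearly deeper non-native funnel appears and persists with bound backbones and equal refinement effort, she should fail the target. If the native holds and the paired trajectories agree, she should report a provisional pass. Otherwise, she should report the test as inconclusive.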